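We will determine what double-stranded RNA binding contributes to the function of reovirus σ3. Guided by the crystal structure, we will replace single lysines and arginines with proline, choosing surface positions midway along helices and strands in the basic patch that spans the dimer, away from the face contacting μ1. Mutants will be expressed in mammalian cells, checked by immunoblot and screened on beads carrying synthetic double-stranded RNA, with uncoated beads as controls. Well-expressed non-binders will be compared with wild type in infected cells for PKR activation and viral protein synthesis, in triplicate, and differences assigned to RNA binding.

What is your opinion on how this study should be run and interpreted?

The mutagenesis should be redesigned before the study is run. With these proline substitutions, differences in PKR activation or viral protein synthesis could not be assigned to RNA binding. Use alanine instead, with glutamate as a stronger second choice, and confirm that the non-binders still fold and assemble.

Choosing surface residues away from μ1 would normally limit the risk of structural damage, but that protection applies to changes confined to the side chain. Proline alters the backbone. It lacks the amide hydrogen needed for regular hydrogen bonding and restricts backbone rotation, so midway along a helix or strand it is likely to kink or break the structure even at an exposed position. Because the basic patch spans the dimer, that damage could readily impair dimerisation, and a destabilised fold can also affect the distant μ1 contact.

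The screen would enrich for this problem, since a misfolded protein will fail to bind RNA and be selected as a hit. An immunoblot shows that the polypeptide accumulates, without showing that it is folded, and uncoated beads only control for nonspecific sticking. In infected cells, damaged σ3 could then alter PKR activation and translation through lost dimerisation, altered μ1 association or defective capsid assembly. Triplicates would simply reproduce the ambiguity.

Make the alanine or glutamate substitutions at the same positions, combining them if single changes leave too much binding. Carry forward only mutants that resemble wild type in solubility, limited proteolysis, dimer formation and co-immunoprecipitation with μ1. Compare them at similar σ3 levels and equal infection, in a setting where the virus supplies no wild-type σ3.

If several structurally intact non-binders show greater PKR activation and reduced viral protein synthesis, with translation restored by removing PKR, you will have a strong case that σ3 protects translation by binding double-stranded RNA.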